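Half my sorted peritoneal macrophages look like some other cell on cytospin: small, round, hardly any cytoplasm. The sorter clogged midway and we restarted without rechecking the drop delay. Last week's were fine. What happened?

Most likely the drop delay was wrong after the restart, and those small cells are lymphocytes. Clearing a clog can move the breakoff point, so the sorter identifies a macrophage correctly but charges a neighbouring drop, collecting whatever is in it. Peritoneal lavage is rich in B cells, which fit your description, and a good first half followed by a bad second half could give that mixture. A partly blocked nozzle could also have sprayed unwanted cells into your tube.

To check, run a little of the sorted sample with CD19 and CD3 added in free channels. Small, F4/80-negative lymphocytes well outside your sort gate point to a sorting fault, especially if you recovered fewer cells than the counter reported. If the recorded sort data instead show low-scatter cells inside your gate, look at the gating, since B1 cells express CD11b and can get through a loose F4/80 boundary. B cells stuck to macrophages are another route in. Both are less likely if you used last week's gates, and plotting fluorescence against time will show whether signals shifted after the clog. If only the slide is left, compare the small cells with last week's macrophages: a dense round nucleus with a thin blue rim supports lymphocytes.

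If the cells are still fresh, re-sort them in purity mode after recalibrating. For culture, you can instead let them adhere for one to two hours at 37°C and wash off the lymphocytes with warm medium, accepting some activation. I wouldn't use the mixture for bulk RNA or protein measurements.

Next time, filter through 35 to 40 µm mesh just before sorting, keep the cells cold with 2 mM EDTA at about five million per mL, and use a 100 µm nozzle. Exclude doublets and CD19+ cells. After any clog, let the stream stabilise, redo the drop delay and start a fresh collection tube, so that the cells already sorted stay clean.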